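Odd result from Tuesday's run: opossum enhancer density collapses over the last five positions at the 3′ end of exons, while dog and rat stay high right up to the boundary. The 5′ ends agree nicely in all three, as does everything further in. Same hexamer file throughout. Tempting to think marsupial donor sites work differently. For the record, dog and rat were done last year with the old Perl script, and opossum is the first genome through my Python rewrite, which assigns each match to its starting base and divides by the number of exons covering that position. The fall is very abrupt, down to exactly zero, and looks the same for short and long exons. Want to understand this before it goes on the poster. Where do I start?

Start with the Python counting, because this is almost certainly an edge artefact. A hexamer that fits inside an exon cannot start in its last five bases. You assign matches to their starting base but still count those exons in the denominator, so you get exactly zero at exactly five positions, whatever the exon length. The 5′ end escapes because a match can start at the first base.

The Perl script probably credits all six bases of each match, indexes 3′ matches by their last base, or scans into the intron. Staying high to the very last base favours one of the latter two, since coverage within the exon would taper at both ends. The quickest confirmation is to run dog through the Python version, where the same cliff should appear. To see what Perl does, give both scripts a made-up exon with a single match ending on its final base, and compare where the counts land.

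For the fix, I'd count only hexamers wholly inside the exon and measure distance from the junction to the nearest edge of the hexamer, meaning its first base at the 5′ end and its last base at the 3′ end. Divide by the number of exons in which a complete hexamer fits at that distance. Then rerun all three species through that one script, since a different convention also shifts the curves by up to five bases, which is easy to miss where they are flat. Keep the made-up exon as a regression test.

If the poster is due first, plot all three from the current Python code and mask the last five positions as undefined. Either way, shade windows that overlap the final three exonic bases, because they partly reflect the donor consensus. Leave marsupial donor biology off the poster, as nothing here suggests that it differs.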